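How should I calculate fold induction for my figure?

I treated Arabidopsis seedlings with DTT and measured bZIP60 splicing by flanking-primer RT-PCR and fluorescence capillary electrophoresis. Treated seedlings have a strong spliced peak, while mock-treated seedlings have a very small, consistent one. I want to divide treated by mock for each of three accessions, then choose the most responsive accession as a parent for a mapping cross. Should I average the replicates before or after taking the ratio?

Unspliced bZIP60 can itself yield a small spliced-size PCR peak, probably because of its double hairpin. That barely affects your treated values, but it may be your entire denominator, so you could end up choosing a parent by artifact.

Before averaging anything, amplify replicate genomic DNA at matching unspliced input, with the same reagents, cycling and capillary run. Water and no-RT controls cannot show this background.

Test template dilutions. If both peaks are linear, calculate spliced / (spliced + unspliced) for samples (f) and genomic DNA (b), and use 100 × (f − b) / (1 − b). If the unspliced peak saturates, use a standard curve of in vitro transcribed spliced RNA, processed like the samples. Copies per microgram equal interpolated copies × cDNA dilution factor / micrograms of RNA, minus genomic background on that scale.

If a mock signal falls below the background mean plus three standard deviations, report "no splicing detected above background" and calculate no fold change. Rank the accessions by their corrected treated-minus-mock differences instead.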